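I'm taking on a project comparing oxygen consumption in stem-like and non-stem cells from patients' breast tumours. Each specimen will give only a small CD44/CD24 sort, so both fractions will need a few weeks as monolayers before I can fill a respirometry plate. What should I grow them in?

I should try complete medium with 10% serum first. It keeps both attached fractions of the HMLER line stable for roughly a month. In mammosphere medium, the obvious pick, their non-stem cells die and the stem-like cultures gain epithelial cells within two weeks. This isn't established for primary tumours, and labs disagree, so I'll grow both fractions attached in each medium for 14 days, comparing viability, markers and shape with the fresh sort. I'll use whichever keeps both alive and distinct, or measure soon after sorting if neither does.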